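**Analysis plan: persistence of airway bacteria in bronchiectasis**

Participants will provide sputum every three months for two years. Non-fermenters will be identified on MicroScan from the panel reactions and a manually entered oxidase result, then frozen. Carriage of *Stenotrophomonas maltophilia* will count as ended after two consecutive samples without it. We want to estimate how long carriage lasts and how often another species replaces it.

Apparent replacement could be a naming error, since some oxidase products read *S. maltophilia* as positive and that entry alone can change its identification. Ordinary controls will not reveal this. Before enrollment, we will therefore test two brands on those controls plus ten confirmed isolates, preferring whichever reads the species as negative without missing positive controls. Every positive will be checked with the other brand. Concordant positives will stand, and disagreements will follow the preferred brand, with biotypes recalculated before carriage is scored. The evidence is slight, so we will track discordance ourselves.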